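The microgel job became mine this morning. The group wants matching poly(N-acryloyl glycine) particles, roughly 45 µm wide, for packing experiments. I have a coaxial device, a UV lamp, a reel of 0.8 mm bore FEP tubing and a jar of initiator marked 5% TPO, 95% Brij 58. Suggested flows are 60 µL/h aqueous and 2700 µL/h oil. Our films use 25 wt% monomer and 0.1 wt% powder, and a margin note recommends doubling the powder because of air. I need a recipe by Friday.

My instinct is to follow the margin note, but that jar is nearly all detergent. Adding it lowers the tension γ between water and oil, and both the capillary and Weber numbers scale as 1/γ. Even the film dose could push me out of dripping and into jetting, and no film would ever show it.

So I will begin a hundred times lower, at 0.001 wt% of whole powder. That means 10 mg dispersed in 10 g of water, then 20 mg of this in each 2 g of feed. I will check on the photorheometer that it gels reliably.

On paper, dissolved oxygen should swamp so little TPO. That comparison is too pessimistic for concentrated monomer under prolonged UV, so I must protect those two conditions. The feed stays at 25 wt%, near pH 3 and free of calcium. Twenty minutes at 2.76 mL/h takes 0.92 mL, and my tubing holds about 0.5 mL per metre. I will illuminate two metres, or more if ten film gel times demand it.

The safe upper loading is not established, and my lamp may be weak. I will therefore require under 10% diameter variation across 100 particles, plus good FTIR conversion. If I see debris, I will extend the coil before reopening the jar.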